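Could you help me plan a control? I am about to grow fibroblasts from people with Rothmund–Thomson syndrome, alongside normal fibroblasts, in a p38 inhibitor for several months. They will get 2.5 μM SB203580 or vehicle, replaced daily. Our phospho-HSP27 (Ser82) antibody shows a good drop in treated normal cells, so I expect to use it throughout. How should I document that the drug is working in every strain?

Build the control around a total MK2 blot. p38 phosphorylates MK2 directly, whereas HSP27 lies one step further down and its Ser82 can be phosphorylated by other kinases. In Rothmund–Thomson fibroblasts, that signal can remain at full strength with p38 blocked. Your success in normal cells therefore does not validate it for the patient strains.

1. Collect matched vehicle and drug cultures from each strain on your daily schedule. Take them while young and dividing, because senescence can push p38 activation in either direction.
2. Prepare a positive control by treating cells with 30 μM anisomycin for 45 minutes. This shows where activated MK2 runs.
3. Use a gel that separates the 45–50 kDa region well, and probe for total MK2. Pick a loading control that runs well away from that region.
4. Read the vehicle lanes first. You need a doublet, whose slower, upper band is phosphorylated, activated MK2. Without it, the test is inconclusive. Treat an aliquot with phosphatase to check that the upper band collapses, which an isoform would not do.
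5. Score a strain as inhibited when the drug removes the upper band and leaves the lower one. You may compare upper/(upper + lower) intensity between lanes, although no cutoff has been validated. If the upper band survives, check your drug stock and dosing.
6. With any spare lysate, probe phosphorylated and total HSP27. Use that readout later only in strains where it follows MK2 under this schedule.

If MK2 loses its shift while phospho-HSP27 stays, the drug has most likely worked and HSP27 is being phosphorylated independently of MK2. Do not increase the dose to chase that band.

The evidence for this behavior is qualitative and limited to very few strains, and the mechanism is unknown. Comparing both readouts will show whether your own strains share it.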